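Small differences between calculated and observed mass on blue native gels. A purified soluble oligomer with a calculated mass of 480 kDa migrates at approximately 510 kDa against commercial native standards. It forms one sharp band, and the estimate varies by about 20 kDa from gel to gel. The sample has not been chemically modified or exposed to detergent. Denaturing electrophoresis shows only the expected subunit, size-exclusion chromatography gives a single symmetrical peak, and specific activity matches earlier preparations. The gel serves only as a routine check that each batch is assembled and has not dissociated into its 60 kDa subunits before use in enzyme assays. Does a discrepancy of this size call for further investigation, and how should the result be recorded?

No, this needs no further investigation. The 30 kDa difference is about 6%, close to your own variation between gels and well within the accuracy of blue native electrophoresis, where errors of 10 to 15% are ordinary. Migration depends on shape and Coomassie binding as well as mass, and the standards differ from your protein in both. With one sharp band, a symmetrical size-exclusion peak and normal activity, the batch is ready to use.

Record the value as an apparent mass, for example: "Single sharp band on blue native PAGE, apparent mass approximately 510 kDa (variation between gels about 20 kDa), consistent with the expected octamer (calculated mass 480 kDa). No free 60 kDa subunit or intermediates detected. Assembly check passed." Keep the image with the batch number, gel gradient, standards and amount loaded. "Consistent with" is the right wording because the gel alone cannot count subunits exactly.

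For future batches, run an aliquot of a known good preparation alongside and make co-migration your pass criterion, since this cancels most variation between gels. Load enough to reveal minor species, around 5 µg, and stop the run while the 60 kDa region is still clear of the dye front. Look further only if you see new bands, smearing, a reproducible shift from that reference or a fall in specific activity.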